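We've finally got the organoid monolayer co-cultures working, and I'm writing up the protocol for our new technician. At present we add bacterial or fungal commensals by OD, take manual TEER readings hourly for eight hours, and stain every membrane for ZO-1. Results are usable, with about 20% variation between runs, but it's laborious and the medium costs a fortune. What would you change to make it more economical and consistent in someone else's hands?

I'd standardise the inoculum and starting monolayers first, then cut the readings and staining. Variation of 20% between runs is respectable for organoids, so aim to hold that with less work.

- Calibrate OD against CFU for each bacterium, and specify growth phase, washes and time to dosing. Count yeasts in a haemocytometer, since size and clumping distort OD. Plate every inoculum to record the delivered dose. Titred, single-use frozen stocks are easier still, if they behave like fresh cultures.
- Bank the organoids, set a window of about ten passages, and fix the seeding density. Dose only after TEER has met a threshold, taken from your good runs, on two consecutive days.
- Read at baseline and roughly 2, 4 and 8 hours, checking first that those points preserve the conclusions in your existing data. Use a warming plate and a fixed electrode position. Continuous impedance recording is worth considering if the kinetics matter or you run most weeks.
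- Check TEER against tracer flux in the yeast wells before cutting their staining. On Caco-2 cells, live yeast can raise TEER nonspecifically for about six hours and mask opening junctions. Organoids may differ, so add 1 mg/mL Lucifer Yellow apically at dosing and compare the basal fluorescence gain over eight hours with untreated wells. If the readouts disagree, use flux for yeast wells and keep TEER for their pre-dose check.
- Fix every membrane, but routinely stain only the controls and one preselected insert per key condition. The rest will keep for a couple of weeks in PBS with azide at 4°C.
- Move to 6.5 mm inserts if you haven't already, with about 100 to 200 µL above and 600 µL below. For larger screens, 96-well inserts save more but need a matching electrode.
- Reserve full expansion medium for growth to confluence, then use differentiation medium, and try plain base medium on top. Batch-tested L-WRN conditioned medium can save a lot at high throughput, while commercial medium is easier to keep consistent for occasional runs.

Keep triplicate inserts, with untreated, damage and reference-strain controls in every run. Normalise to each insert's baseline and then to the untreated wells, and test medium changes side by side before adopting them.

For the handover, include photographs of acceptable and failed monolayers and a locked calculation sheet. Then do two runs in parallel with your technician, which will expose the steps you do without thinking.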